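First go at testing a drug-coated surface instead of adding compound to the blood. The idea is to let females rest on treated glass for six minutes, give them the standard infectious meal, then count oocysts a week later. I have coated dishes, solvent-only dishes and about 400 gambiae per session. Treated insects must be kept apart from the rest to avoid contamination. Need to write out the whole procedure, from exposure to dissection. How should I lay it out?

Write it as a timeline, with both arms handled identically, because separating treated insects can easily give them different light, temperature or waiting times.

- The day before, coat dishes, record the dose per square metre and dry overnight. Remove sugar from females aged 3 to 5 days, leaving water.
- On day 0, randomise into four cups of 50 per arm. Expose about 25 at a time for six minutes under a shallow clear lid, tapping down any that avoid the glass. Use dedicated aspirators and change gloves between arms.
- Feed each cup at a fixed interval after exposure, say 30 minutes, for 15 to 20 minutes at 37°C. Use one blood mix, separate feeders and paired treated and control cups.
- Remove unfed females under containment, recording feeding and deaths.
- Hold at 26°C and 75 to 80% humidity with 10% sugar, in matching ventilated boxes on the same shelf. Match lighting too, especially from three hours before the feed until the next morning. Darkness then can raise oocyst counts in coluzzii, and may in gambiae, so boxing only the treated arm could hide a drug effect, while darker controls could fake one.
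- On day 7, dissect 25 to 30 per cup, controls first, stain with 0.1% mercurochrome, and count coded slides. Report prevalence, intensity and survival across three independent sessions.

Rehearse once with uninfected blood to catch knockdown or poor feeding. If you can spare cups, add atovaquone at 100 µmol per square metre as a positive control.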